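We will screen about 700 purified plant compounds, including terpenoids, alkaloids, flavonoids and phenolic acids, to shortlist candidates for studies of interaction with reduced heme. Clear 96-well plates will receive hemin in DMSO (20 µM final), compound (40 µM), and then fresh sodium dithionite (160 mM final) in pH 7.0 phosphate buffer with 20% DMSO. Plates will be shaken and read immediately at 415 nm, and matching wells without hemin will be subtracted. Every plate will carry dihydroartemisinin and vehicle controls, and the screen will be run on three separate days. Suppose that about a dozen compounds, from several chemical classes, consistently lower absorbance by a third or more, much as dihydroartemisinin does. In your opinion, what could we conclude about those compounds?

The assay follows the Soret absorbance of heme after dithionite has reduced its iron to the ferrous state. A compound can lower the reading by modifying or destroying the porphyrin, or by binding in a way that shifts or weakens the band. Dihydroartemisinin is a suitable positive control because ferrous heme cleaves its peroxide, generating radicals that can alkylate the heme.

Since many flavonoids and phenolic acids are antioxidants, it is natural to wonder whether they could change the reading simply by changing the iron's redox state. For that to happen, they would have to compete with dithionite for control of the well. At 160 mM, dithionite is in 4,000-fold excess over compound and 8,000-fold excess over heme, and it is a much stronger reductant than these phenolics. The heme is already reduced, so an antioxidant has essentially nothing further to reduce. An oxidizing compound at 40 µM could consume only a negligible share of the dithionite, and dissolved oxygen, at roughly 0.25 mM, will not exhaust it during an immediate read. General redox activity therefore does not explain the hits.

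The remaining design supports the result. Wells without hemin remove the compounds' own color under the same reducing conditions, the controls on each plate account for variation in reagents and timing, and a fall of a third or more on three separate days is well beyond ordinary pipetting error. A single wavelength does not distinguish binding from chemical modification, so the hits need not share dihydroartemisinin's mechanism. Full spectra, concentration series and mass spectrometry would sort that out in the studies that follow.

You can conclude that these dozen compounds reproducibly alter the absorbance of reduced heme under your conditions, most likely by binding or reacting with it. They make a sound shortlist for heme interaction studies.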